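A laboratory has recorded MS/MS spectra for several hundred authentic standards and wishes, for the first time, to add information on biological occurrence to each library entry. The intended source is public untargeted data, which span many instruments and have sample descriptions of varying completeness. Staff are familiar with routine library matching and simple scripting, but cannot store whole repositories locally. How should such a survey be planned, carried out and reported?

Search the spectra remotely through the FASST API, which indexes public repository data, then rescore every hit, because FASST compares simplified spectra and can greatly overcount. Fetch each raw spectrum by its universal spectrum identifier and recompute the cosine using all peaks, setting aside unretrievable hits. Only these spectra and the results need local storage.

Pilot about 20 diverse standards, starting with 0.02 Da tolerances, raw cosine 0.7 and at least four matched peaks. Inspect borderline mirror plots and blank hits, fix the settings, then search all available adducts and collision energies. Join surviving matches to Pan-ReDU sample metadata, count each file once per compound, and flag sparse spectra and indistinguishable isomers.

For each entry, report organisms and sample types, matching files over searchable files of the same polarity, independent study counts, blank matches, the fraction surviving rescoring and the proportion lacking metadata. Include spectrum identifiers, settings and the search date. Describe matches as putative annotations, and state that no match does not establish absence.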